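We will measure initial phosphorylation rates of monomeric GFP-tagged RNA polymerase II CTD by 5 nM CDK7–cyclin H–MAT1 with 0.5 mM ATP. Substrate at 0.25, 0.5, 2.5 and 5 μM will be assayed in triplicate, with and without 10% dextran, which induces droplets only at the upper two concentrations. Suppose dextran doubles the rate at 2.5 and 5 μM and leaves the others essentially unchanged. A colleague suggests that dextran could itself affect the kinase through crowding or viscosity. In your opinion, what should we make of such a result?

I start from what initial-rate assays were built for: dissolved, well-mixed substrates in dilute buffer. They assume that enzyme and substrate meet freely at their nominal concentrations. Dextran could disturb that, so my colleague's suggestion is reasonable. However, the 0.25 and 0.5 μM samples contain the same dextran and kinase while remaining dissolved. A general twofold activation should appear there too, and it doesn't. Viscosity would, if anything, slow the reaction.

Could crowding help only as the kinase approaches saturation? It would have to double turnover while also roughly doubling the Michaelis constant, leaving the low-substrate rates unchanged. That is possible, but I find it an unlikely coincidence when the increase appears just where droplets do.

The droplet samples do lack uniform concentration, but that is the effect being tested. Provided the whole reaction is quenched and measured, the total rate remains meaningful.

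I would therefore read the result as good evidence that phase separation accelerates CTD phosphorylation about twofold overall, probably by concentrating kinase and substrate together. The low concentrations already provide a reasonable control for dextran itself. The doubling averages over both phases, so it does not give the rate inside droplets.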